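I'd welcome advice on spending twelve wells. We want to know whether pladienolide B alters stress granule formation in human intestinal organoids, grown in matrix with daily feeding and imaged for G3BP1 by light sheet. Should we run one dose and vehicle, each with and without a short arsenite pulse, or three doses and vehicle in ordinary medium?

The dose series examines only well-supplied tissue, and a requirement can stay hidden until something makes it limiting. Cultured neurons tolerate a glycolysis inhibitor in ample glucose but die at the same inhibitor-to-glucose ratio when sugar is scarce, possibly because fuel use falls below a minimum.

Your resting organoids probably make few granules, so no dose could reveal a decrease.

Choose the arsenite design. Splicing inhibition suppresses granules in challenged cancer cells, and this will test whether organoids agree. Start with 0.5 μM drug for 24 hours and 0.25 mM arsenite for the final 30 minutes, confirming that vehicle organoids respond. Co-stain eIF3b, eIF4B and RPS6, since G3BP1 puncta can lack them, as madrasin's do. Call any drug-only puncta stress-like pending cycloheximide and ISRIB tests.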